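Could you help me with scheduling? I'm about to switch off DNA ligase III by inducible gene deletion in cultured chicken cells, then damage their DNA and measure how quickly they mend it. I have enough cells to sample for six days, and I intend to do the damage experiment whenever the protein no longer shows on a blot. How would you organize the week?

Let loss of ligation activity set the date. In chicken DT40 cells it collapses in extracts within two to three days of induction, while the band lingers. Holding out for a clean blot risks running into apoptosis, which starts near day 4.

Prepare whole-cell extracts on days 0, 2 and 3, and test their ability to join linearized plasmid on an agarose gel. Labs get differing results, so blot those very extracts too, with diluted starting extract for comparison. You should see joining disappear first. When you do, measure repair between days 3 and 3.5.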